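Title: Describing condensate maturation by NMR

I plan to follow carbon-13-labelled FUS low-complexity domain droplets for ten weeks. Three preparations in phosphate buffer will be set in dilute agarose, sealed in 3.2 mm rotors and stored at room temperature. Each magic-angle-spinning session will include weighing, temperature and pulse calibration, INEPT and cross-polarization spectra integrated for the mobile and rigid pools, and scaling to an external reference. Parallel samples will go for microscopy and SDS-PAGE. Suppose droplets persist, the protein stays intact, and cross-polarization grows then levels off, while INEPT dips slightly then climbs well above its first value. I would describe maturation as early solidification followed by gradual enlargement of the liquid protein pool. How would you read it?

The interpretation depends on whether each signal tracks the amount of protein in its pool. Cross-polarization favours segments rigid enough to retain dipolar couplings, whereas INEPT favours segments moving fast enough for coherence to survive the transfer delays. Segments with intermediate motion can be faint in both.

Several ordinary explanations for the rise are already covered. Weighing would reveal drying, while calibration and external referencing address temperature and instrument drift. Proteolysis could release bright, mobile peptides, but intact protein in the parallel samples argues against it. Dilute, unlabelled agarose should contribute little, mostly at recognizable sugar shifts.

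The harder problem is mass balance. A sealed rotor holds a fixed amount of protein, and in fresh droplets and their surrounding solution most of it should already be liquid. If some then solidifies and stays solid, there is no obvious supply from which the liquid pool could grow well beyond its starting size. An initially invisible population could become visible, but that could simply be viscous liquid protein becoming more mobile.

A greater signal per carbon explains the result more easily. As rigid assemblies form, the remaining chains may become less entangled, or flexible segments may protrude from ordered cores. Either could slow transverse relaxation and raise INEPT substantially, even while the liquid fraction shrinks, though labs differ on whether ageing droplets show such a rise. Persistent droplets do not settle this, because solidified droplets can stay round.

Enlargement of the liquid pool is therefore very likely to be an overreading, although the cause of the rise remains uncertain. The better description is that rigid signal accumulates and plateaus while the remaining segments probably become more mobile. Two additions would test this: fully relaxed, quantitative direct-excitation carbon spectra to estimate the narrow and broad fractions, and proton and carbon transverse relaxation measurements to correct INEPT for changing transfer efficiency.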